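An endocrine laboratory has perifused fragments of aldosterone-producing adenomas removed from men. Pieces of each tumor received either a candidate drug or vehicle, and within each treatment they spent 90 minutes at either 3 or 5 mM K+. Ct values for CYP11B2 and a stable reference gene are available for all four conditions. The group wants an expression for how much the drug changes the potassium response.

Compare each stimulated sample with its own 3 mM control from the same tumor and treatment, using ordinary ΔΔCt.

Male tissue is a concern in isolated mouse adrenals, where limited evidence indicates that this stimulus induces the transcript only in females. These samples are human adenomas, which can respond to 5 mM K+ when taken from men, so the usual calculation applies.

With efficient amplification, product doubles every cycle, making starting abundance proportional to 2^(−Ct). Dividing by the reference cancels RNA input and gives 2^(−ΔCt), where ΔCt = Ct(CYP11B2) − Ct(reference).

Dividing stimulated by control abundance then cancels the tumor's baseline. Induction therefore equals 2^(−ΔΔCt), where ΔΔCt = ΔCt(5 mM) − ΔCt(3 mM).

Finally, define D = ΔΔCt(drug) − ΔΔCt(vehicle). Fold induction with drug, relative to that with vehicle, is 2^(−D), so a positive D indicates blunting.

Confirm induction under vehicle, as in any inhibition experiment. Then calculate D for every patient and report its mean with a confidence interval.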